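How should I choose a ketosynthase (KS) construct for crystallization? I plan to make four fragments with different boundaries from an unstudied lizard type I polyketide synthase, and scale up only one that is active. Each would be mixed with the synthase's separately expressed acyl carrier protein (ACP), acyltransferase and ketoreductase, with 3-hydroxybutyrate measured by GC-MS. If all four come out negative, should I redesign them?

Most people would first incubate longer, add substrate or recut the ACP. None of that helps the separated domains of the duck synthase ApPKS, whose own ACP gets loaded without giving detectable condensation product. Substituting *E. coli* ACP does give product there. That is no guarantee for a lizard protein, but the same behavior would have you throwing away good constructs.

Assay every fragment with both carriers, matched for holo-ACP, the form with the substrate-carrying arm. Include no-KS and cerulenin-inhibited controls. Use mass spectrometry to establish that the carriers are loaded and the KS receives its acetyl starter. Where either step stalls, first try supplementing active acyltransferase or preloading apo-ACP with Sfp transferase and acyl-CoA.

When both carriers fail throughout, make sure the ketoreductase reduces each acetoacetyl-ACP. Then suspect the fragments and test the uncut synthase. When only bacterial ACP succeeds, confirm that mutating the catalytic cysteine to alanine removes the peak, ruling out host enzymes.

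Retain lizard ACP wherever it works, and scale up the best-behaved fragment with verified product from either carrier.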